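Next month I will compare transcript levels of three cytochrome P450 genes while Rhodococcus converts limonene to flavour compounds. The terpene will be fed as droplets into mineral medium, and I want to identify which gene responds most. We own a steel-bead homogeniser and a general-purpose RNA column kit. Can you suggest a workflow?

Replace the homogeniser with an enzyme digestion. Rhodococcus beaten with millimetre-sized steel beads usually gives no visible rRNA bands, whereas strong lysozyme followed by RNA Solo columns nearly always gives them. That holds for LB and n-alkane cultures, but limonene and a different kit both call for a trial run.

Grow three separate cultures under your conversion conditions. Treat 10 mg of wet cells from each with 100 µL of lysozyme (40 mg/mL) at 37 °C for an hour, finish with your kit and examine the RNA on a gel. You want enough for all three assays, with 23S:16S ratios greater than 1.

If the extracts fall short, try RNA Solo. If the cells also form oily clumps, the treatment used for frying-oil cultures is worth testing. Rinse with 500 µL of 0.1% Tween 80, then 500 µL of 0.5% NaCl, and add 10 µL aliquots of 10% SDS at lysis until the mixture clears.

Retest after any adjustment, and run the P450 comparison with the first version that passes, including DNase treatment and controls lacking reverse transcriptase.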